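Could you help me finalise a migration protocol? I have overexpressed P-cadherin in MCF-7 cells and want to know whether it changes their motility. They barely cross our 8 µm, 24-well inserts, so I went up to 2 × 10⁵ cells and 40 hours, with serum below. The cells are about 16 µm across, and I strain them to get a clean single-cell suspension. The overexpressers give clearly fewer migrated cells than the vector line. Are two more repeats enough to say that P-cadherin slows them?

Change the seeding and timing first, because repeats would reproduce any bias. You have added an adhesion molecule, and straining does not stop cells from reaggregating once they land. Over 40 hours, the stickier cells may anchor each other above the pores, which can make a gain in motility look like a loss.

1. **Work out the coverage.** Multiply cell number by footprint and divide by membrane area. Your cells occupy about 200 µm² each, so your load exceeds the 0.33 cm² available.
2. **Drop to about 2 × 10⁴ cells per insert.** Together with earlier fixation, this matters most. It covers about an eighth of the surface. Keep a 2 × 10⁵ arm to show what happens under crowding.
3. **Pilot shorter runs with both lines.** Start with 4, 8 and 16 hours, and stay below the doubling time. The vector line cannot tell you when the overexpressers will clump.
4. **Look before you swab.** Use the earliest time with countable migration and mostly single cells on top of both sparse sets.
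5. **Expect small counts.** Score the full membrane and set up extra inserts before raising the load or waiting longer.
6. **Keep the ratios separate.** Calculate overexpresser ÷ vector for every density and time, and compare densities at equal times. If they agree, crowding probably is not responsible. If the ratio moves or crosses one, present both unpooled and base your motility claim on the sparse arm.
7. **Measure stickiness directly.** Shake single cells for 15 minutes at about 80 rpm in a nonadhesive dish, then count clusters of more than ten cells.
8. **Check for shedding.** If your cells release P-cadherin, test each line's conditioned medium in the lower chamber with parental cells above. Soluble and surface protein could act in opposite directions.

Your first reading may hold. Evidence for reversal is limited, and adhesion is its likely but unproven cause. Running both densities will show whether crowding matters in your lines.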